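How does an empty hillside acquire a population of pikas? Surveyors occasionally judge old droppings fresh, or place a distant call inside their plot. Over many visits to vacant ground, these slips add up to animals that aren't there.

Virologists meet phantom diversity too. Viral RNA from artificial mosquito bloodmeals can carry scattered base changes, probably caused by oxidation. Each is rare, but across thousands of positions they can outnumber real variants. In both fields, abundant ordinary material supplies false discoveries.

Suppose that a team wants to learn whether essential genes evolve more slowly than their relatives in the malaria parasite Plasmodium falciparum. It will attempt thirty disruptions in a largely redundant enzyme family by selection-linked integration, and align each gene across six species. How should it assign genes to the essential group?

Using failure to obtain a mutant would give every dispensable gene, like every vacant plot, a chance to be miscounted. On limited evidence, about one in six resists disruption even through nine selections lasting 60 days. Four or five impostors could dominate the essential group and blur any evolutionary difference.

The team should report these failures as undetermined and leave them out of the comparison until other genetic evidence arrives. A verified earlier knockout can establish dispensability. For the rest, it should induce gene excision with DiCre, confirm it by PCR, and follow about four growth cycles beside mock-treated parasites. Only genes whose loss halts proliferation belong in the essential group.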